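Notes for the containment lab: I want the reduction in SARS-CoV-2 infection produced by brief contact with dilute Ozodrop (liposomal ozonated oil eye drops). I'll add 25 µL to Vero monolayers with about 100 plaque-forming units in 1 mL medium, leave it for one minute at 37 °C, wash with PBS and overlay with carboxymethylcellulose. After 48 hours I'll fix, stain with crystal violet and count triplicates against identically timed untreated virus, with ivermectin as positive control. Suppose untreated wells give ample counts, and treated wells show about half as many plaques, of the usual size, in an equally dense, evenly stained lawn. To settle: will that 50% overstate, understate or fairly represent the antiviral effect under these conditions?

The drops touch the cells as well as the virus, and ozonated oil is an oxidant. Since plaques need living cells, injury to the monolayer could lower the count without any effect on the virus.

The exposure is mild, however: 25 µL in 1 mL is roughly a 40-fold dilution of a product made for the eye surface, washed off after one minute. To halve the count by killing cells, it would have to remove something like half of the cells that had taken up virus, and a similar share of their neighbours. Damage on that scale should leave a thin or patchy lawn, and regrowth under the overlay would be unlikely to hide it completely. Lasting sublethal injury would be expected to slow viral spread and give smaller plaques. Here the lawn is equally dense and evenly stained, and the plaques are of normal size, so toxicity is not a credible explanation for the missing half.

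The untreated wells share the same contact time, wash and overlay, so virus lost through brief adsorption cancels out in the ratio. Fewer plaques of unchanged size is the pattern expected when fewer infections start and the remainder proceed normally.

The 50% therefore fairly represents the antiviral effect under these conditions. Report it as an approximately twofold (0.3 log10) reduction in plaque formation after one minute at about 1:40, with the spread of the triplicates.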